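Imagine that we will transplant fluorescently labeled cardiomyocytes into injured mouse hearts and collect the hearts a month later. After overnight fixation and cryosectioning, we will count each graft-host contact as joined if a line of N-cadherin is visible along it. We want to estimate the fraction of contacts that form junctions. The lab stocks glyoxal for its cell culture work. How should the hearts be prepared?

Start with how a contact gets counted. Let S be its brightness above nearby background, and let N be the noise in that background. A junction is visible when S/N exceeds some threshold T.

If preparation divides S/N by a factor k, a junction is counted only when its original S/N exceeds k × T. The observed fraction is therefore the true fraction multiplied by the share of real junctions that clear this higher bar. Bright host discs may clear it while faint new junctions do not, and adding animals cannot correct that bias.

Next, consider what sets k, taking plain 3% glyoxal as k = 1. In mouse heart fixed overnight, 0.8% acetic acid divides N-cadherin signal-to-noise severalfold, for one antibody at least. Junctions must then be several times clearer to be counted, much as with overnight paraformaldehyde. By contrast, 20% ethanol removes about 10–30%, giving a k of roughly 1.1 to 1.4. Acid is thus the larger term, and a recipe copied from cell culture often contains it.

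A myosin co-stain would give little warning, because it loses only about a fifth of its signal-to-noise. Lowering T is no remedy either, since it admits noise as junctions. The contrast has to be preserved during fixation, which leads to these steps.

1. Calculate the stock needed for 100 mL as 100 × 3/40 = 7.5 mL of 40% glyoxal. Add 92.5 mL of PBS and nothing more.
2. Perfuse, and continue fixing overnight at 4 °C.
3. Cryoprotect, for example with successive nights in 15% and 30% sucrose, then freeze and section.
4. Permeabilize, for which 0.5% Triton X-100 with 0.2% Tween-20 in PBS for an hour will serve, and stain.
5. Using fixed imaging settings and one threshold, divide the joined contacts by all contacts examined in each heart.

We will fix every grafted heart in plain 3% glyoxal.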